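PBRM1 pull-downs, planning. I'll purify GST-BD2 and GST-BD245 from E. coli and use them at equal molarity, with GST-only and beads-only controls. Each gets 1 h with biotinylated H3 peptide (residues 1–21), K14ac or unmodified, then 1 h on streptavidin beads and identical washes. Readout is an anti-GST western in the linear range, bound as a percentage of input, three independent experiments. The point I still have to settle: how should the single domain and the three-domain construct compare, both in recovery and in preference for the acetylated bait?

BD245 should give clearly higher recovery on K14ac than BD2, with both favouring acetylated over unmodified peptide. BD245 will probably show the clearer preference, though I can't predict the fold difference.

BD2 recognises K14ac, but a lone bromodomain binds weakly and is largely lost during washing. Adding BD4 and BD5 provides further contacts with the densely packed peptides, slowing escape from the beads. Unmodified peptide offers no acetyl-lysine to anchor them, and the controls should be nearly blank.

Could missing DNA and histone core mislead me? That would matter for ranking nucleosome binding, but I'm comparing recognition of the tail mark, and residues 1–21 supply K14 with its flanking sequence. Peptides suit this question.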